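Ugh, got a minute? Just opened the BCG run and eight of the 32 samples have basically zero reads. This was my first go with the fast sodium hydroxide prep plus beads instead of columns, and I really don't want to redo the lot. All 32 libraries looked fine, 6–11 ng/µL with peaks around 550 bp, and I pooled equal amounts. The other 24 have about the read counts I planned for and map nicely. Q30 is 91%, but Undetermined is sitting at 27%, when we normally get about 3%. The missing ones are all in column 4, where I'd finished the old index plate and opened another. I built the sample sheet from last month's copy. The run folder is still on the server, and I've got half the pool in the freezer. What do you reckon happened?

Almost certainly the sample sheet still lists the old plate's indexes for column 4, so you shouldn't need to redo anything. Eight of 32 is 25% of the pool, which matches your extra 24% Undetermined. Good libraries and 24 nicely mapping samples suggest the sodium hydroxide prep worked.

Open Top_Unknown_Barcodes.csv (BCL Convert), or Stats.json or the DemuxSummary files (bcl2fastq), and compare the commonest unknown pairs with the new plate's index list. What you see should point to one of these:

1. Eight abundant pairs, each around 3% of reads, mean the sheet is wrong. This is by far the likeliest, because the new plate was a different set or you used a different column. Put those indexes in a copy of the sheet and demultiplex the run folder into a new output directory. If the i5s match only as reverse complements, enter them as your software expects, using the 24 working samples as a guide.
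2. Eight pairs that match unexpected wells, or seem to run backwards, suggest the plate was turned round. The reads are recoverable, but establish which sample received which well before assigning names. BCG samples may be too alike for SNPs to expose a swap.
3. No clear pairs, just poly-G or low-quality indexes, would suggest an index read problem, such as incompatible adapters. This is much less likely. Check the new plate's kit compatibility and index length, then resequence the frozen pool if different run settings would fix it. Otherwise, remake only those eight libraries from leftover DNA.

After demultiplexing again, Undetermined should fall to about 3%, the eight should have roughly their planned reads, and the other 24 should be unchanged. Check that none of the eight shares an index pair with another sample, and keep the run folder until you're done.

Next time, build the sheet from a blank template and note the index set and wells as you pipette.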